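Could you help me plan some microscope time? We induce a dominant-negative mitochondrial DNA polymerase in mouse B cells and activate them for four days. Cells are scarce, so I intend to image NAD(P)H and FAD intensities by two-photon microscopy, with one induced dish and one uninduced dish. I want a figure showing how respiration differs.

The usual approach reads higher FAD/(NAD(P)H+FAD) as more respiration, but prolonged mitochondrial DNA loss can raise it by preventing activation's NAD(P)H gain. Not every lab sees this, so establish the direction yourself. Add resting dishes, both induced and uninduced, to reveal any missing gain. Give each group 45–60 minutes in medium with or without glucose. Image both channels at fixed settings and temperature, apply oligomycin titrated around 10 µM, and reimage until stable. If induced cells start with high ratios and only controls gain much NAD(P)H, suspect defective respiration and verify by respirometry.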